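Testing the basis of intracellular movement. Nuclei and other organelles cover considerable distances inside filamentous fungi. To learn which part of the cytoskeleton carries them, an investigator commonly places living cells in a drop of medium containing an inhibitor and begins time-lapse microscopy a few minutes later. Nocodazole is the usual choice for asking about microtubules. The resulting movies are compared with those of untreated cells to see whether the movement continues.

Begin by establishing an effective concentration. Although about 50 µM serves for budding yeast, Podospora anserina requires approximately 350 µM for immediate depolymerization and retains bundles at 175 µM. Leftover bundles may support transport and conceal its dependence on microtubules. These values rest on sparse, mixed evidence, so verify them in your species. From a 33 mM DMSO stock, prepare roughly twofold dilutions between 350 and 30 µM. Examine fluorescent tubulin in the intended cell type after the intended delay, select the lowest concentration that abolishes bundles, and give controls equal solvent.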